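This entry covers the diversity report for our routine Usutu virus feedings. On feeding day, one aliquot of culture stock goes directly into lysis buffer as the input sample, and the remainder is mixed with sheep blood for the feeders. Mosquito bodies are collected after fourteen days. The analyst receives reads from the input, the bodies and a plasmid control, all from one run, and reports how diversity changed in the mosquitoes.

1. Accept the input sample as the baseline. Inputs drawn from a prepared bloodmeal can carry surplus rare G>U calls, probably from oxidation in blood, and need their substitution spectra compared with those of bodies first. Our aliquot is lysed before blood is added, so it cannot acquire that damage.
2. Downsample the libraries to a common depth, because deeper libraries reveal more rare variants and would otherwise look richer.
3. Estimate background error from the plasmid control, and call variants in each sample separately against that background. The plasmid reflects library and sequencing errors, although it misses those from reverse transcription.
4. Apply the same calling criteria to every substitution type. Removing G>U to correct for blood exposure would only cost real variants here.
5. Calculate 1 − Σp² at each position, where p is each allele's frequency, and average over positions covered in all samples. Using shared positions keeps coverage gaps from looking like biological differences.
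6. Report each body's value beside the input value, with the spread among bodies, since each mosquito is a separate infection.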